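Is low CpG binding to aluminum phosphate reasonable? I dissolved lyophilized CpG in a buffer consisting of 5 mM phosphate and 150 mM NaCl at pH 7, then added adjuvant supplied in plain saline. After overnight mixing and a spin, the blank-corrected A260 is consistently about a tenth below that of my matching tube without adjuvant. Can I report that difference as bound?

Yes. Partial loss with this negatively charged adjuvant would be suspect in LDAO, which at 0.05% can apparently precipitate CpG invisibly, even in controls at pH 7. Evidence for that is mixed, so check aluminum-free recovery with and without LDAO if you ever introduce it.

Your buffer and stocks contain no detergent, so the usual calculation applies. Use bound fraction = 1 − (sample A260/control A260), at equal dilution and path length. Report roughly 10% with your replicate error. Weak binding is reasonable for this surface.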